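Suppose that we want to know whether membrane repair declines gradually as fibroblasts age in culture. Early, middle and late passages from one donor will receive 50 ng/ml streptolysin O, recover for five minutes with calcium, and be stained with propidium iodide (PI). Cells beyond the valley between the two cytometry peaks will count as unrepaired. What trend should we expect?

The plan measures a graded change with a yes-or-no rule. When such a rule is fitted to conspicuous cases, its misses collect among the subtle ones, and its successes disguise the loss. Metabolite analysts meet this when an intensity filter retains most principal ions but removes their faint relatives. Detection looks healthy, although the information needed to infer molecular masses has gone.

Here, fully permeable cells supply the reassuring strong signal. An ageing cell that almost reseals admits little PI, probably through a few remaining pores, and is classed as repaired. Five minutes after a mild wound, slower cells may also have caught up. The trend could thus look flat even if repair declines. Laboratories have had mixed results with this effect, so it must be checked in these cultures.

Overlay each passage's histograms on its own no-toxin control, since partial failure can appear as a rightward drift of the dim peak or an intermediate population. Gate immediately above that control peak and hold the gate across doses. Then test 50–300 ng/ml with one to two minutes of repair, confirm similar permeabilization without calcium, and compare passages at doses where the youngest cells are just starting to fail.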